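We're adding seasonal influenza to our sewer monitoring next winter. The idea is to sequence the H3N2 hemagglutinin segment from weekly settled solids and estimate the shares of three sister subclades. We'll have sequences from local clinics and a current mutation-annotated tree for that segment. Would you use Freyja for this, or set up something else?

Test it first. With SARS-CoV-2, Freyja's root barcodes confuse neighbors' shares, and the leading explanation is that circulating genomes differ from their roots and share neighbors' mutations. Its phantom minor lineages could reflect either that mismatch or overfitting. WEPP, which selects, prunes and refits tree haplotypes before summing by lineage, reduces error there and might for influenza.

Withhold your clinic sequences from the tree and simulate subclade mixtures from them at your expected depth and quality. Run Freyja, Freyja with 0.5% pruning and refitting, and WEPP. Keep the simplest that recovers the true shares.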